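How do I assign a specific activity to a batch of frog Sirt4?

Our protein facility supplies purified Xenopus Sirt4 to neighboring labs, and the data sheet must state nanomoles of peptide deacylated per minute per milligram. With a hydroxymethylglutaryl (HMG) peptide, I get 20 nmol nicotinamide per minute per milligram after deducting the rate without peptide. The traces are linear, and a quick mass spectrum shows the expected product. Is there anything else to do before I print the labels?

Yes, you need to find out how much of that nicotinamide comes with deacylation. Your true figure could be closer to 8 than to 20.

Sirt4 cleaves off nicotinamide early in its cycle. With HMG peptide bound, more than half of those cleavages can end in simple NAD⁺ hydrolysis, with the peptide unchanged. Leaving out the peptide also switches off this extra hydrolysis, so your deduction misses it. Seeing the product mass proves that you have a substrate, but it doesn't establish one product per nicotinamide.

Repeat the assay, withdrawing a sample at each end of the measured interval and mixing it 1:1 with 0.5% trifluoroacetic acid. Use LC-MS with standards for both peptide forms, and confirm that one rises as much as the other falls. Divide the product formed by the background-corrected nicotinamide, then multiply your 20 by that ratio. Run the acetylated peptide alongside, since its ratio should be close to one if your calibration and recovery are sound.

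My estimate uses 0.4, a thinly supported figure that may not fit your peptide or buffer. Until you have yours, label the activity as nicotinamide release.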